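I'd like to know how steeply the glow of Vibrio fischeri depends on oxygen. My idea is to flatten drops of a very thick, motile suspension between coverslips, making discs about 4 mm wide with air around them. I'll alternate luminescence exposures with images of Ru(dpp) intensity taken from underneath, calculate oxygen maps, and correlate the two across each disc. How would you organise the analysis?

Add bright-field to every exposure cycle and outline any dense centre where swimming stops. With E. coli, such centres are anoxic but dim the dye, so they appear oxygenated. If scattering by settled cells is responsible, Vibrio could well do likewise, and dark cells would seem to have ample oxygen, distorting your correlation. Central readings become usable once your conversion returns zero for two sealed anoxic dye samples, one cell-free and one with comparably dense settled Vibrio. Meanwhile, mark the centre as anoxic by inference and correlate glow with oxygen only in the motile ring.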